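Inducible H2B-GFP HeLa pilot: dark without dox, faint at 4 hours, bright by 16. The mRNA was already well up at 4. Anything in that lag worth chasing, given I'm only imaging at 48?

No, that's the timing you'd expect. The mRNA rises first, then the protein has to be translated, mature its chromophore and accumulate enough to see. H2B-GFP is very stable, so it keeps building after the transcript levels off. Go ahead with your 48 hour imaging.

Just set the exposure on a 48 hour well, since the nuclei will probably be brighter than at 16 and could saturate.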